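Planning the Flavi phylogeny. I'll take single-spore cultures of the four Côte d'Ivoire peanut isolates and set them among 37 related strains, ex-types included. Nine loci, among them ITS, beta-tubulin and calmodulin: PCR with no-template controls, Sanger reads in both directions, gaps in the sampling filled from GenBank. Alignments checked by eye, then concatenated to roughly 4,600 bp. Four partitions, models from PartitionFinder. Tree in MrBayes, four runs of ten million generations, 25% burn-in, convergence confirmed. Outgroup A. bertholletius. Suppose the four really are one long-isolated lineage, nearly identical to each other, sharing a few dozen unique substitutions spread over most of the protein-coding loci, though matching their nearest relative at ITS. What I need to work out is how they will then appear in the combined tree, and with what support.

I start with where the signal sits. A few dozen shared, unique substitutions in 4,600 bp amount to roughly 0.5–1% of sites, all supporting the branch leading to these four isolates. Because they are spread over most of the coding loci, no single odd gene is driving the grouping.

Could the matching ITS pull them into their nearest relative? I don't see how, since identical sites fail to separate the two lineages but contribute no competing grouping. ITS often cannot distinguish close species in section Flavi.

I also wonder whether the clade could depend on using MrBayes, since posterior probabilities can be generous. Methods tend to disagree when a branch rests on a handful of changes or on conflicting characters. Overturning this one would take a comparable number of contradictory sites, and nothing here suggests them. Likelihood and parsimony should recover the same group.

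I expect the four to form their own tight clade, with very short, largely unresolved internal branches, on a distinct stem of roughly 0.005–0.01 substitutions per site. The posterior probability should be 1.00 or very close, and a likelihood bootstrap would probably be 95–100%. They should sit beside their nearest relative, although support for that sister relationship depends on separate shared changes and could be lower.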